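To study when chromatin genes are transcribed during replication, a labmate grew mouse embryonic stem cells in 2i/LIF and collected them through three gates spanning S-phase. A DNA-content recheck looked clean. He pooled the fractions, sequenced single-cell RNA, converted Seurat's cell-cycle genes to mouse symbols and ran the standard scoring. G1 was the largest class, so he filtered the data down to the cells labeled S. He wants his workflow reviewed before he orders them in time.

These labels arise from subtracting the expression of coarsely matched control genes from that of human tumor markers. Whenever both resulting scores are negative, the cell becomes G1. Independent scores centered on zero would give about a quarter G1, but nothing guarantees that centering. In cells like his, expect more than half, even after a perfect sort.

He should therefore undo the filter. It keeps mainly early S, while discarding the false G1 majority and the late-S cells labeled G2/M. Renaming genes cannot repair the suspected species or cell-type mismatch.

To order the cells, he needs DNA and RNA from the same cells in a new batch that includes G1 controls. He should count DNA reads in 40–80 kb bins, correct against the controls, and call replication with a two-state hidden Markov model. For cells with 10–90% of usable bins replicated, he should fit log expression against that percentage with generalized additive models, then build a diffusion map from expressed genes passing a 5% false discovery rate.

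The evidence spans few cell lines, so he should confirm that Plk1 rises along the trajectory in independent data.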